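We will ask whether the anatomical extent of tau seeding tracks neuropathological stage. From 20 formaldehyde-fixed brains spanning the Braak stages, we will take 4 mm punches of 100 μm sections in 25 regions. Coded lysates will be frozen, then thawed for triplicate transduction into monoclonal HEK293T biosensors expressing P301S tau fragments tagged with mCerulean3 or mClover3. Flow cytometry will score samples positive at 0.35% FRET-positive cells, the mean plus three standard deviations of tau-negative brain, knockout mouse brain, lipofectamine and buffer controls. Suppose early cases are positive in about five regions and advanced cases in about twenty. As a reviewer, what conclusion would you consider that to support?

The obvious reading is that seed-competent tau occupies more of the brain as Braak stage advances, rising from about a fifth of the sampled regions to about four-fifths.

Freezing and thawing, or variation between assay runs, could undo that if it shifted many samples across the threshold in a way that followed stage. Neither is likely to do so here. Tau seeds are stable aggregates that tolerate freezing well, and these have already withstood fixation. Every lysate receives the same treatment, so a modest loss would lower sensitivity throughout. Coding keeps stage from influencing handling or scoring, while the monoclonal line and triplicate wells limit assay noise. The cutoff, three standard deviations above several kinds of negative control, should admit few false positives. Drift between runs might flip an occasional sample near 0.35%, changing a brain's count by perhaps a region or two, but it would not plausibly create a difference of fifteen regions that lines up with stage.

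The straightforward reading therefore holds. I would accept the conclusion that the anatomical extent of detectable tau seeding increases with neuropathological stage, presented as the number of positive regions per brain against Braak stage across the 20 cases. This is an association across individuals, consistent with progressive spread of tau pathology, and it answers the question you posed.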